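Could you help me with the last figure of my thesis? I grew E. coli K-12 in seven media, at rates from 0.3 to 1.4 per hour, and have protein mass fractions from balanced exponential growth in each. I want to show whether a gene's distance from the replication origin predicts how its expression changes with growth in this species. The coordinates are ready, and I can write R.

Most people would fit those seven points per gene and plot the slopes against position. Yet slopes often switch sign between studies, and the positional effect is weak enough for one experiment to miss or reverse it.

1. Above all, add every published wild-type, steady-state dataset whose growth rates span twofold or more. You want dozens of conditions.
2. Use one annotation. Divide mass fractions by molecular weight and renormalize.
3. Work dataset by dataset, since laboratory offsets would contaminate a pooled fit. Keep genes seen in at least half the conditions, with a minimum of three.
4. Regress ln(fraction + 10⁻⁸) on 0.619μ, with growth rate μ per hour, saving slope k and standard error SE. Repeat with zeros omitted.
5. For genes in most datasets, plot Σ(k/SE²)/Σ(1/SE²) against position x, from 0 at the origin to 1 at the terminus. Dosage alone predicts 0.5 − x. Inspect each dataset's trend, signs and weight too.
6. Recompute the correlation from roughly 100 random draws of conditions at each of several sizes. Continued strengthening at full size suggests that noise still dilutes it.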